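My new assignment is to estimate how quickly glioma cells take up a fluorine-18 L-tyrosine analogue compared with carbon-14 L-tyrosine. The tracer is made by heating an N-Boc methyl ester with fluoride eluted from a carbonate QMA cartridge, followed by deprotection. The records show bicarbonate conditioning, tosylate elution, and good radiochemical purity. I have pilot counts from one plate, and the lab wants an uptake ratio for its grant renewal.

Normally I would divide the uptake slopes, but that assumes pure L tracer, and ours is probably almost racemic. Cells handle the two forms differently. Tosylate carries base off the cartridge, more after bicarbonate conditioning than after water alone, and protects a Boc methyl ester little better than hydroxide does.

I will check the batch by chiral HPLC. If it has racemized, I will repeat the plate with tracer made from the N-trityl tert-butyl ester, since protecting groups appear to matter far more than elution. Evidence is sparse, so the replacement gets checked too.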